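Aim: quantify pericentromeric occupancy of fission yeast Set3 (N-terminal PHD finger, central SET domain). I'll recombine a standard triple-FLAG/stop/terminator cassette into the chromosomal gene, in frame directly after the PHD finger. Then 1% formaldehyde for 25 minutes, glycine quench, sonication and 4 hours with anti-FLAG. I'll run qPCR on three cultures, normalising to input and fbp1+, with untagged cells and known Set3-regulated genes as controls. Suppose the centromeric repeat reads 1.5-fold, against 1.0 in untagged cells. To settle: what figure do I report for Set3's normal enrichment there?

No figure for normal Set3 enrichment can be reported from this strain. The 1.5-fold value belongs to a truncated protein.

The cassette carries a stop codon and terminator, so inserting it directly after the PHD finger ends the protein there. The cells will make an N-terminal fragment with triple FLAG, lacking the SET domain and everything downstream. Because this is the chromosomal gene, a haploid has no full-length Set3 left.

The fragment might retain some chromatin binding through its PHD finger, but its stability, complex assembly and targeting could all differ, and losing Set3 function may alter the chromatin itself. True occupancy could be higher or lower. Untagged cells, input and fbp1+ only correct for background and recovery, and signal at known target genes would not validate binding at centromeres.

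Rebuild the strain with the cassette immediately before the native stop codon. Confirm a full-length band by anti-FLAG western blot and normal pericentromeric silencing, then repeat the three-culture ChIP and report that enrichment with its uncertainty.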